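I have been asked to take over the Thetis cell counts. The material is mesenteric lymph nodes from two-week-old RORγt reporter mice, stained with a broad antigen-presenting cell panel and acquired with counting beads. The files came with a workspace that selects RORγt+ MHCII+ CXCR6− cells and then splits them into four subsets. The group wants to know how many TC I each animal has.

I need all the TC I, so that workspace won't do. This subset makes so little RORγt that requiring the reporter would cost me nearly half of it in these nodes. Could fate mapping rescue them? No, it leaves most of the missing cells unlabelled too.

I'll take live CD45+ singlets, keep the lineage-negative, CXCR6−, MHCII-high cells, and count everything NCAM1+, whatever its reporter signal. NCAM1 is what keeps conventional dendritic cells out, so I need its fluorescence-minus-one control. Only afterwards will I look at the reporter, recording both fractions beside each total.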